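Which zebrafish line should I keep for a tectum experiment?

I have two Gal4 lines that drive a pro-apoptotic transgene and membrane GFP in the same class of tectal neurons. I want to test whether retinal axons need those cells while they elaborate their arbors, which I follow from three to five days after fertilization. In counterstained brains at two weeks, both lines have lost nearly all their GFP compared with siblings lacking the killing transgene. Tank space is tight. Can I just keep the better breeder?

Measure loss between days three and five in both lines before you discard either. Your two-week images show that the cells eventually disappear, but lines with the same endpoint can differ greatly while the axons are growing. The killing protein must build up, the cells must die, and their remnants must be removed. Until then, axons may still receive contact cues.

For scale, Hid ablation in the pupal fly brain can leave about half the membrane signal more than two days after the driver starts, even when adult loss is almost total. That guide rests on few brains and one cell type. Fish may clear cells much faster, so check yours as follows.

1. Find out when each driver starts. If possible, include one active at least a day and a half before your window, treating that lead as a first guess.

2. Fix ablated fish and GFP-only siblings on days three, four and five, and keep your late time point. Stain and image them identically.

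3. For each brain, calculate R = mean GFP / mean neuropil counterstain within the same tectal region and depth.

4. For each line and day, calculate loss = 1 − mean R(ablated) / mean R(control). Use siblings of the same age, since older controls would mix ablation with developmental changes in expression.

5. Inspect the tectal layers and confirm that retinal axons still reach the tectum. Very early killing can disrupt the structure you want to study.

6. Compare the arbors between lines. A stronger defect with earlier removal suggests that leftover cells masked it in the slower line, though driver strength may also differ. Normal arbors support independence only for the days when the cells were largely gone.

7. Keep the line that leaves the least material during days three to five while preserving the tissue.

GFP reports living cells and debris together. To tell slow death from slow clearance, add soma counts or caspase staining.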